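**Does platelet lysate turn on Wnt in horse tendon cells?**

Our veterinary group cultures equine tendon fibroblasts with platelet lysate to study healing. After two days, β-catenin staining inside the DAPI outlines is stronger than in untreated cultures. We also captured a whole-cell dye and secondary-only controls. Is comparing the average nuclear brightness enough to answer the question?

**Best answer**

No, because the whole cell may have brightened. Platelet lysate contains TGFβ, which can increase β-catenin throughout fibroblasts without activating Wnt transcription. For each cell, subtract each compartment's secondary-only background, then divide the nuclear mean by the cytoplasmic mean. Compare with untreated cultures, paired by experiment. A real activator, such as APC knockdown, should raise this ratio along with nuclear brightness. A flat or falling ratio in brighter cells indicates accumulation without nuclear enrichment. Results are mixed across labs, so check AXIN2 in your horse cells, keeping serum matched.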